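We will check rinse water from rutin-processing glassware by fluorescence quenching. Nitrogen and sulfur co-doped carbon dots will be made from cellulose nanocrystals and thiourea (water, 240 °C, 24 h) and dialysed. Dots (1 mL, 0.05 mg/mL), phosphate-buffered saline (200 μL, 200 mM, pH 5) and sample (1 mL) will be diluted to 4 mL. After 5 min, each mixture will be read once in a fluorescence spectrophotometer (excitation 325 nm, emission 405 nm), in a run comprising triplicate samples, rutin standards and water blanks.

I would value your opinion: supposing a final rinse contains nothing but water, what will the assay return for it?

If I imagine a pure-water rinse wrongly reporting rutin while the standards and blanks look fine, I need something that dims the sample but spares the blank. Chemically the two are identical, so the difference would have to come from handling.

I first wonder whether the 325 nm light could bleach the dots, since lost fluorescence would look like quenching. To matter, the loss would have to exceed the scatter between readings, perhaps a percent or two, and fall unequally on samples and blanks. But each mixture is illuminated once, for seconds, and carbon dots are generally stable under such exposure. Any slight bleaching would affect the blanks equally and cancel, so I can dismiss it.

I also consider carryover from a strong standard into the cuvette, which an earlier blank would miss. Even an unrinsed residue of roughly 20 μL in 3 mL transfers under 1% of that standard, and ordinary rinsing makes it negligible.

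I therefore expect the rinse to fluoresce like the water blanks, with F₀/F close to 1 and a calculated rutin concentration of zero within noise, possibly slightly positive or negative. I would report it as not detected, with a detection limit for the rinse four times that in the cuvette.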